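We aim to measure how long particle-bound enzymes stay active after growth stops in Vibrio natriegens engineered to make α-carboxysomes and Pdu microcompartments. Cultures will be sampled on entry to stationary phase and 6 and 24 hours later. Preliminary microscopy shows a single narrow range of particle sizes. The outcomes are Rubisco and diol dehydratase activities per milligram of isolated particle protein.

Every sample will be split before lysis, because equally sized compartments with shared shell proteins can purify separately, making unrecovered enzyme appear inactive. One aliquot will undergo conventional carboxysome purification by sonication and sucrose gradient. The other will undergo conventional Pdu purification by detergent lysis and differential centrifugation. Both protocols will remain unmodified, as a blend may not capture both populations. At each time, we will report both activities for both preparations. Because evidence is limited to another host, strains carrying each operon alone will first be processed both ways.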